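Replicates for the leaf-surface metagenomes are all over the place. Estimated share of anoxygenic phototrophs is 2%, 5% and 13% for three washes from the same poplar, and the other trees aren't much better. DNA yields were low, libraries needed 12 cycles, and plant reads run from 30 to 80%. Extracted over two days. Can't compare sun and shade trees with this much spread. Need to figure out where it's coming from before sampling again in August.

My best bet is the variable plant DNA, which alone could give a 3.5-fold spread if I normalised to total reads. I'll remove poplar reads, including organelles, deduplicate, and recalculate pufM against bacterial single-copy genes.

Next I'll check raw counts, since fewer than about 20 unique hits per sample would make sampling noise substantial. Deeper sequencing helps if duplication is low; otherwise I need more biomass. Differences that track extraction day, or reagent taxa in the weakest extracts, would suggest contamination. If the spread survives those checks, the washes probably differ, which pufM and chloroplast-excluding 16S qPCR can test.

For August, I'll pool more leaves per wash, wash gently, randomise sun and shade across extraction days, and include blanks. Splitting one trial wash three ways beforehand will show how much technical noise remains.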